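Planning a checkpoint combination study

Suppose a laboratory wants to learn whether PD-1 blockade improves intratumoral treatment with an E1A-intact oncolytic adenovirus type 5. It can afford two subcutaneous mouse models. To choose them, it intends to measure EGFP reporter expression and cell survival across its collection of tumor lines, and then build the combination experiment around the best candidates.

The combination experiment depends on how tumors respond in an immune host, and a culture ranking can eliminate a good model. B16 melanoma illustrates this with the ZD55 backbone. At 1,000 plaque-forming units (PFU) per cell, it remains essentially nonfluorescent and unkilled. It nonetheless produces E1A, displays more MHC I and CD80, and forms subcutaneous tumors with a strong, CD8-dependent response to injection.

That pairing can be adopted directly. Other lines or backbones need their own small efficacy pilot. Grow tumors to about 80 mm³ in immunocompetent mice, then inject either vehicle or 7.5 × 10^8 PFU in 50 μL into them on five consecutive days. This way of selecting models costs animals and has not been benchmarked against alternatives, but it measures the response on which the combination will build.

An E1A blot can uncover entry that fluorescence misses, but it is no validated guide to efficacy. Assign the PD-1 experiment to models whose tumors respond to virus, including those that stay dark in culture.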